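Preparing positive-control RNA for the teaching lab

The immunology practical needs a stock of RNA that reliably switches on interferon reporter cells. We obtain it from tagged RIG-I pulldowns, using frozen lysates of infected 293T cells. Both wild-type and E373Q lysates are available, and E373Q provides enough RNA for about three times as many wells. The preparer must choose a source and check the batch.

1. Use wild-type lysate. Expect E373Q RNA to read near background, far below the one-third potency that dilution predicts. Lacking ATP hydrolysis, this protein apparently becomes occupied by host RNA at the expense of viral RNA.
2. Do not rely on tripling the mutant dose, because that only compensates if the viral ligands were still captured.
3. Compare equal RNA masses against wild-type dilutions and an irrelevant-protein pulldown, since the exact gap is uncertain.
4. Approve batches by activity above that background, because a high yield can consist mostly of inactive ribosomal RNA.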